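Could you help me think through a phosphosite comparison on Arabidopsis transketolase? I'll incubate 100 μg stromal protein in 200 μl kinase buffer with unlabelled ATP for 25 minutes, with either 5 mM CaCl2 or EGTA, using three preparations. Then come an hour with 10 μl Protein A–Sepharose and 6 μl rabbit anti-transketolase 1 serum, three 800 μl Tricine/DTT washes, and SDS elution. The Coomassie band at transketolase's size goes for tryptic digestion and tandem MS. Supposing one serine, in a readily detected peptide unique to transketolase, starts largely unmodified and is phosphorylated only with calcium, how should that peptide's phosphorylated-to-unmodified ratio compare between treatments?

I'll start with what could be in that gel slice. Stromal proteins can stick to Sepharose or serum components, so a Coomassie band alone wouldn't prove specific capture. But the measurement is a ratio between two forms of a peptide unique to transketolase. Contaminants can't supply that peptide, and transketolase that stuck non-specifically is still transketolase from the same reaction. Background would have to swamp detection to matter. I'd roughly estimate a few micrograms of transketolase in the input, so even partial recovery is ample, and the main contaminants, Rubisco large subunit and reduced IgG heavy chain, run around 50–55 kDa, well below its roughly 73 kDa.

I also wonder whether the difference survives the hour on beads, since the extract's enzymes are still present. Phosphatases could lower occupancy, but they would have to remove nearly all the phosphate to erase the contrast, and the kinase and remaining ATP are still there too. Could serum calcium activate the control? Six microlitres at roughly 3 mM adds only about 0.1 mM, which ordinary millimolar EGTA easily absorbs. Keeping the capture cold with phosphatase inhibitors should preserve the difference well.

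So I expect the phosphorylated-to-unmodified ratio to be clearly higher with calcium in each preparation, and near zero or at its low starting level with EGTA. I'd compare integrated precursor peak areas, using the fragment spectra to locate the phosphate on that serine and including any missed-cleavage forms. The two forms ionise differently, so the ratio isn't an absolute occupancy, but that bias is shared between treatments. If the phosphopeptide is undetectable with EGTA, I'd report the increase as a lower bound.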